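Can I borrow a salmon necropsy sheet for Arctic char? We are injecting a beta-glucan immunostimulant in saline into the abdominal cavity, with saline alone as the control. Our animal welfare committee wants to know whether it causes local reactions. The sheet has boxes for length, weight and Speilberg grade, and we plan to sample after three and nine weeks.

**Accepted answer:** Extend it first. Speilberg chiefly grades adhesions and includes pigmentation only at 5–6, so pigment alone goes unrecorded. That happens in rainbow trout after oil-free injections. Char may differ, so check against your saline fish on both dates.

Give adhesions and pigmentation separate boxes, scored 0–3 for none, single, moderate or extensive, and inspect fat under the puncture. Also record belly swelling and free fluid, and stain injection-site and organ sections with martius scarlet blue for fibrin, including normal-looking fish. None of the scores captures fluid or microscopic fibrin.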